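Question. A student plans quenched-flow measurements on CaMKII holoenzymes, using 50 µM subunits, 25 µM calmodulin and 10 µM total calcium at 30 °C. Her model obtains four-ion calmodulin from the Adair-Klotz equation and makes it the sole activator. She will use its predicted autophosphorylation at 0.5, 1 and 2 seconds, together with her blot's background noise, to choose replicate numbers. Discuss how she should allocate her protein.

Model answer. Replicate numbers depend on the expected signal, and hers rests on an equilibrium description of a system that has only just been disturbed. Where several sites must fill at different speeds from a limited pool, such a description can greatly exaggerate the completely occupied population.

Here the pool could fill only a tenth of calmodulin's sites. If the signal is overpredicted, she will choose too few replicates, or times at which nothing is detectable, and may decide that her enzyme is inactive. With constant background noise, even a tenfold smaller signal needs roughly a hundred times as many replicates.

For monomeric kinase with limiting calcium, equilibrium loading can overestimate early autophosphorylation by 100-fold or more relative to lobe-resolved kinetics. The probable explanation is that the two lobes are seldom full together. Excluding partly loaded calmodulin causes an opposite error, but only a severalfold one. These factors come from models and must be recomputed for holoenzymes.

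Before allocating protein, she should therefore simulate all nine loading states, free and bound, with phosphorylation between neighbouring subunits. Calcium must be conserved, which caps four-ion species at 2.5 µM. She should sample the uncertain parameters, pilot a time point predicted to clear background, and set replicate numbers from that signal and its scatter.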